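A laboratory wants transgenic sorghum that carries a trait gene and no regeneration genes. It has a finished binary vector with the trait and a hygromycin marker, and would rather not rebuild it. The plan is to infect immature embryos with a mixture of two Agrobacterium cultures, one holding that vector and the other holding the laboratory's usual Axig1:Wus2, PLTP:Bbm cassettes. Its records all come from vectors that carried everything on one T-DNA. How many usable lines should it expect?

A forecast taken from those records could promise many lines where none will appear. To see why, follow the T-DNAs into the tissue.

With one vector, a cell that receives the trait also makes its own WUS protein, so the weak, auxin-inducible Axig1 promoter suffices. With two cultures, transformed cells fall into three classes. Those with morphogenes alone die under selection. Those with both T-DNAs give plants that must be discarded. Those with the trait alone are the ones you want, and they depend on WUS made next door. Usable yield therefore rests on producing enough WUS to stimulate neighbours.

It follows that the strong maize PLTP promoter should drive Wus2 as well as Bbm. Make that change, mix nine parts trait culture with one part morphogene culture, select on 20 mg/L hygromycin, and keep plants that are trait-positive and morphogene-negative by PCR. Provisionally expect about one independent, morphogene-free event per ten embryos.

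The promoter explanation is likely but unproven, and you can check it by running both morphogene vectors side by side.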